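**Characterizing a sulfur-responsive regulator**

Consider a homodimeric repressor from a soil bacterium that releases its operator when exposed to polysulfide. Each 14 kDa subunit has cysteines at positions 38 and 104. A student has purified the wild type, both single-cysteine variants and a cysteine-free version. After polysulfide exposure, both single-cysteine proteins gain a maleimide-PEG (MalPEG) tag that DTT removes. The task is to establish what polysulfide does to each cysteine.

A removable tag supports sulfur incorporation, but only an unlabeled aliquot shows whether the protein was monomeric beforehand. Polysulfide can crosslink subunits, and labeling can break that link. An entirely covalent dimer may therefore appear as PEGylated monomer. An oxidized control gives no warning, because ordinary disulfides survive MalPEG.

1. Prepare all four proteins at 20 µM and pH 8. Treat separate portions with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide for 15 minutes at 30 °C.
2. Divide each reaction in three. Keep one part unlabeled, add 1–5 mM MalPEG to another, and give the last MalPEG followed by excess DTT.
3. Run the parts side by side on non-reducing SDS-PAGE without boiling.
4. Calculate the crosslinked fraction from the unlabeled band intensities as dimer/(dimer + monomer). Labeling yield cannot replace this measurement.
5. Obtain intact masses with and without iodoacetamide. Each sulfur adds 32 Da, each alkylation 57 Da, and a trapped persulfide 89 Da. Examine the dimer range too, since MALDI may show monomers for material that is dimeric on gels.

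Read the lanes together. A preexisting monomer that gains removable PEG supports a persulfide or longer chain, provided it cannot bridge internally. A dimer that becomes PEGylated monomer suggests a cleaved sulfur bridge, whereas one that yields only to DTT fits a disulfide. A two-cysteine monomer that resists labeling suggests an internal bridge, and extra sulfur without alkylation distinguishes a polysulfide bridge from a disulfide.

Judge each protein separately, because a cysteine deprived of its partner may bond to another subunit even when the wild type hardly dimerizes.

The evidence for cleavage is narrow and qualitative, and the bridge structure and mechanism are inferred. Some sulfur bridges resist labeling, so compare unlabeled and labeled lanes for every new protein.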